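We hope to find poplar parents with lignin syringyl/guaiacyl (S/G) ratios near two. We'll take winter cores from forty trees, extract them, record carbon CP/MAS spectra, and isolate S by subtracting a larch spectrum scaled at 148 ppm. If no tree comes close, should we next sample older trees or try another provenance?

Every tree would be measured against a yardstick from a different class, and those tend to pass on their source's traits. Gene-vector doses worked out on ordinary cells, for example, predict far too much delivery in cells with only the weaker of two receptors.

Your yardstick is a softwood, whose own 153 ppm shoulder probably cancels some real S. You could discard the very parents you want, because subtraction can halve S/G and bunch the values, though it ranks them passably.

I'd first refit the same spectra. Use one S peak at 153 ppm and two G peaks at 148.5 and 146.5 ppm. Set their positions, widths and shapes on a representative tree, vary only amplitudes afterwards, and divide the S area by both G areas together. Other groups' experience is mixed, so check your best few candidates by HSQC before collecting more wood.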